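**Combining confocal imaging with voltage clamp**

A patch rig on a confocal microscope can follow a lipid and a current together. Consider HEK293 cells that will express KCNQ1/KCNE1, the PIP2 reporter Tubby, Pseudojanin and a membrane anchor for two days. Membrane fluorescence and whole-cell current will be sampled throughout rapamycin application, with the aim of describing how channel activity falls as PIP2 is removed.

Scaling both traces to 100% at the start assumes that the channels begin undisturbed. In fact, the enzyme and anchor suppress almost all of this current before recruitment. A bright rim of Tubby offers no assurance, since limited imaging evidence indicates that the reporter stays at the membrane with these same constructs.

Because findings vary among laboratories, the starting state must be tested electrically in each system. Prepare channel-expressing cells with active enzyme and anchor, with dead enzyme and anchor, and with neither. Keep DNA dose and expression time equal in the first two groups. Choose cells by their transfection fluorescence and retain those with barely any current, or the most affected will vanish from the sample. At a fixed interval after break-in, such as two minutes, record without rapamycin. Compare end-of-pulse and tail currents per picofarad.

Matching baselines justify normalised traces, judged against time-matched dead controls. If the active group starts lower, report that deficit and present the fluorescence–current curve as a description of the residual current only.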